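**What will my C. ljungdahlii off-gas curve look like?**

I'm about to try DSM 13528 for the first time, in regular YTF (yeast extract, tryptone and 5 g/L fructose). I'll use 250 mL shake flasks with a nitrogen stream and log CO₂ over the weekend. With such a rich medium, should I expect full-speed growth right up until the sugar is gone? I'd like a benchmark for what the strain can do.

**Best answer:** No. Expect the CO₂ rate to flatten while fructose remains, because YTF leaves this organism short of iron. Your flasks will still agree and use all the sugar, so it is easy to accept the result or blame the falling pH.

For your setup at 37°C without pH control, add 20 µM iron(II), which is 8 mg/L ammonium iron(II) sulfate hexahydrate. That abolishes the plateau and cuts batch time roughly in half. Check your ingredient lots with duplicate plain and supplemented flasks from one growing preculture, and take your benchmark from the supplemented pair.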